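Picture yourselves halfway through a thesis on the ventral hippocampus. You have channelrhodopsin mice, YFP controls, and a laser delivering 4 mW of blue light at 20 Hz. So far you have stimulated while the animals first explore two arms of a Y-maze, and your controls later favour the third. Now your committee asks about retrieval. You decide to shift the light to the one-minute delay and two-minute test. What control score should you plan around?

Ordinarily you would reuse the old score, but that assumes light timing matters only to mice with an opsin. Your YFP animals can themselves sink to 50%, which is chance, once the flashes span the delay and test. How would you show impairment then? We suspect distraction, though the evidence is slim. So pencil in 50–55%, and try the exact new timing on tethered, opsin-free animals first. Go ahead only if they clearly prefer the novel arm, and size your experiment from their scores.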